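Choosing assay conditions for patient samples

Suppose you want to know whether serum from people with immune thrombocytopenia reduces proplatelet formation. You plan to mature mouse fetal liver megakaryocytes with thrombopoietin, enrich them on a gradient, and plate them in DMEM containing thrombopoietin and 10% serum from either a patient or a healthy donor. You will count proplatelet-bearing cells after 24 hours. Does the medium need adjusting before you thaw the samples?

Assessment: Medium deserves attention when serum is carried into the assay merely as a routine supplement. Mature mouse megakaryocytes, in some cultures at least, form proplatelets in greater numbers without it. Not every laboratory sees that gain, so anyone seeking more proplatelets should confirm it with side-by-side cell counts and viability before switching.

Here, serum is the material under test. Removing it would remove the difference between the groups. Healthy donor serum at the same concentration already supplies the right baseline, because it accounts for the general effects of having human serum in the well.

Action: Collect, store and thaw all sera in the same way. Distribute each megakaryocyte preparation across both groups at one cell density and thrombopoietin concentration, and include several donors in each group. Score coded wells at 24 hours, recording total live megakaryocytes as well as those with proplatelets, so that cell killing can be distinguished from reduced formation. Proceed with 10% serum in both the patient and the control wells.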